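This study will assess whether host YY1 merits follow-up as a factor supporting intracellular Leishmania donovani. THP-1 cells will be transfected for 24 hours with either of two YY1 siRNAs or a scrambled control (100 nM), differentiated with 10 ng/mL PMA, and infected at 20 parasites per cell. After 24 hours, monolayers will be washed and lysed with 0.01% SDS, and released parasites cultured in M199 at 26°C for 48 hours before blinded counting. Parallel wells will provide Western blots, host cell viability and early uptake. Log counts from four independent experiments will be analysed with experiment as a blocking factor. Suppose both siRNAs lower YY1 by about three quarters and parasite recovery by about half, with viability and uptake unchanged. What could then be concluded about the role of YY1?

I start with what this rescue assay relies on. It needs adherent macrophages that take up and harbour Leishmania, a lysis that spares the parasites, and outgrowth that reflects the number released. PMA-treated THP-1 cells are a standard host for it, and brief exposure to dilute SDS is suitable. Any lysis losses should affect all groups alike.

Could the effect be peculiar to this leukaemic line? Knockdown precedes PMA, so YY1 loss might alter differentiation or adhesion. To explain the result trivially, though, it would need to remove about half the host cells or halve their initial infection, which unchanged viability and uptake argue against. A subtler change in macrophage state remains possible, but that would still be a host effect of YY1. Primary macrophages may respond differently, which limits generalisation without undermining a decision to follow up. Two siRNAs agreeing also makes an off-target explanation unlikely.

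I would conclude that host YY1 supports the recovery of viable L. donovani from THP-1 macrophages after uptake, most likely by favouring early intracellular survival, and that it merits follow-up. The experiment does not establish a direct mechanism or an effect on replication. I would next test siRNA-resistant rescue and knockdown in primary human macrophages.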